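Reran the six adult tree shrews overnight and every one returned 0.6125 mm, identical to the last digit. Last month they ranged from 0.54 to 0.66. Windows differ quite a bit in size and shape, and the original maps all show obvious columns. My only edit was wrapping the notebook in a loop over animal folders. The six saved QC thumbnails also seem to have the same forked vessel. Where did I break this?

Your loop is almost certainly analyzing one animal six times, given the same forked vessel in every thumbnail. Most likely the load line still uses the old fixed path, or sits above the loop. Otherwise, the new image is loaded under one variable name while the analysis reads an old one, or a cached intermediate file is being reused.

Print the path actually opened and the image mean just before analysis. Repeated paths mean you need to build the path from the loop variable. Different paths with identical means point to a stale variable or cache.

Put loading, masking and analysis in one function that takes the folder, save outputs per animal, then restart the kernel and rerun. You should get six different thumbnails and last month's values back.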